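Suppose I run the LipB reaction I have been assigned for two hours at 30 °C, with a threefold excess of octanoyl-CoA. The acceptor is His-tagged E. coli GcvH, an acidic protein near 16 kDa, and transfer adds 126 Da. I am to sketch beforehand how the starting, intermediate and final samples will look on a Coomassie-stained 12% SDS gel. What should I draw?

My sketch would ordinarily translate mass into position. Yet that translation fails for many little acidic proteins, which hold SDS poorly. Drawing three identical GcvH bands would set me up to call a faster band a breakdown product, and to throw away a successful reaction.

I couldn't deduce the real pattern, and its cause is unknown, but octanoylated GcvH runs visibly faster than apo-GcvH. The gap is even clearer here than on a 12% native gel. So I will draw one upper band at the start, a doublet midway, and mainly the lower band at the end, with LipB unchanged above them. I will quench each sample in SDS loading buffer to 1×, check resolution with a mixed start and endpoint lane, and read the band below my no-enzyme control as product.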